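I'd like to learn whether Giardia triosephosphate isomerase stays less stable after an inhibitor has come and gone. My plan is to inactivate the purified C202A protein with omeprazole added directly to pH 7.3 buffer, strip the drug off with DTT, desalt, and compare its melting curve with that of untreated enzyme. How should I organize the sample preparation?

Drop DTT as your stripping step. It halts this enzyme's inactivation by unacidified omeprazole without restoring activity or thiols, so you would be melting protein that is still modified.

Confirm this on a small portion by measuring activity and thiols before and after 15 minutes with 5 mM DTT, beside identically handled drug-free enzyme. For thiols, spin, desalt and use 1 mM Ellman's reagent in 5% SDS. Steady activity is no evidence of removal. Unless the thiols return, report your melting curves as those of drug-modified enzyme.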